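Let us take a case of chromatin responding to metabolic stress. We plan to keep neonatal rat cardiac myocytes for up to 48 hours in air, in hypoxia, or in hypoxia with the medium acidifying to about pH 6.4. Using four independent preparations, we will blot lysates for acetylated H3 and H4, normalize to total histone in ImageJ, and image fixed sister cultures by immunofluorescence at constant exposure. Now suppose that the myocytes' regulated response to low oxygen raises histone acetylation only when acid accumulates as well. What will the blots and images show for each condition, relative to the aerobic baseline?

Your supposition separates the conditions cleanly, so the main question is whether anything in the cultures would hide or imitate the response.

Cell death deserves a thought, because prolonged hypoxia with acidosis kills neonatal myocytes, and losses could be substantial by 48 hours. To create a false rise, though, dying cells would have to be strongly hyperacetylated and contribute much of the histone you load. Failing cells tend to run short of the acetyl-CoA needed for acetylation, and many detach and are washed away. Normalizing to total histone also corrects for having fewer cells. Death is therefore more likely to lower your yield or blunt the last time point than to manufacture the signal. Condensed nuclei can look artificially bright, but your sister cultures will let you see whether the increase is in intact myocytes with normal nuclei.

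Low pH can also favor histone deacetylation in some cells. That would have to outweigh the regulated response to reverse the result, and you have stipulated that acetylation rises in these myocytes when acid accumulates. It could limit the size of the increase, but gives no good reason to predict the opposite direction. The hypoxia-only medium does need to stay near neutral, since glycolysis will otherwise push it toward your third condition.

I would expect aerobic cultures to show basal acetyl-H3 and acetyl-H4 bands and modest nuclear staining. Hypoxia alone should look much the same, with normalized ratios near one. Hypoxia with acidosis should give stronger acetylated bands relative to total histone, and brighter myocyte nuclei at the same exposure. The increase should emerge as the medium acidifies, so early samples may still be at baseline, and it may level off late as cells are lost. The supposition does not fix the fold change, but the blots and images should agree that only the combined condition rises.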